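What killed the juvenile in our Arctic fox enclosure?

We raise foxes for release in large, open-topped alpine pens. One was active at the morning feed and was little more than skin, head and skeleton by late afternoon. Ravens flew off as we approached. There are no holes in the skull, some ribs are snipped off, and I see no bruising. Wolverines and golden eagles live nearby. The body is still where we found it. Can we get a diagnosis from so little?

Possibly, and your best chance is inside the mouth. Birds can eat the bruised tissue in a few hours, but a fox that snapped at an eagle may still have its feathers.

Before shifting the head, write down whether the jaws are closed. Open them and check around the teeth, inside the cheeks, on the tongue and down the throat. Photograph feathers where they sit, remove them with clean forceps, and keep them dry, away from any off the ground. Get an expert or DNA identification, since they could be raven.

Afterwards, swab wound edges for DNA and skin the front end. Turn over every flap at the nape and shoulders, looking for bloodshot talon holes as opposed to paired bites with crushing. The unmarked skull doesn't clear an eagle, and eagles snip ribs too, so look for tooth marks before suspecting wolverine.

Call it eagle if talon wounds bled, probable eagle if the mouth holds eagle feathers and nothing points elsewhere, and undetermined if you have only feeding damage. Finding no feathers rules nothing out. Nobody knows how often these signs mislead, so check tracks and any footage too.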